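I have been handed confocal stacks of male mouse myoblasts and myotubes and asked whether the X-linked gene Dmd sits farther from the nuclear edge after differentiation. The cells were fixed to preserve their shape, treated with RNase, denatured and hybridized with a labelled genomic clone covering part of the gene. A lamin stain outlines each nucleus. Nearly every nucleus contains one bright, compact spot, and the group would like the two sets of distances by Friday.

The usual approach is to take each spot as the gene and measure its distance to the lamina, and its flaw is that a spot made of RNA need not lie at its gene. Transcripts can collect elsewhere in one tidy focus. If these were RNA signals from undenatured cells, I would need a DNA probe in another colour to show that spot and locus coincide before saying anything about gene position.

These cells, though, were treated with RNase and denatured before hybridization. The probe is binding chromosomal DNA, so the spot is the locus itself. One spot is also what I expect from a male cell's single X chromosome. Nobody is using a transcript as a stand-in, and I can go ahead as usual.

I will segment the lamin outline in three dimensions, find each spot's centre and record the shortest distance between them in micrometres. Then I will compare the myoblast and myotube distributions, allowing for differences in nuclear size, and report them as positions of the Dmd locus.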